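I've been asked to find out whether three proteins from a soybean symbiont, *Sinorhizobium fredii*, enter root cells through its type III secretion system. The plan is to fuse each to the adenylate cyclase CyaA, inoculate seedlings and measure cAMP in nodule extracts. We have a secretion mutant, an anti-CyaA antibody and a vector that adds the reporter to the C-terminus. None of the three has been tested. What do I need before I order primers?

I should order primers for six constructs, so that each protein is tested as both candidate–CyaA and CyaA–candidate in the same backbone. Among Brucella type IV effectors, the end that carries CyaA can decide whether delivery shows up clearly, and even proteins that share a domain can favor opposite ends. That isn't established for type III substrates, whose export signals are usually N-terminal, but a few extra clones are a cheap precaution against discarding a real effector.

Each fusion goes into wild type and the secretion mutant, with expression confirmed by blot. I'll include uninoculated roots, CyaA alone and a known substrate, and set background from my own negative controls.

I'll score each orientation separately. One signal above background that clearly falls in the mutant supports delivery. One negative is inconclusive, even with a good band.

If both are negative while the controls work, I'll check the blot and calmodulin-stimulated cyclase activity in bacterial lysate, then repair and retest any scarce, clipped or inactive fusion. If both are intact and active, I'll write "translocation not detected" for that harvest time.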